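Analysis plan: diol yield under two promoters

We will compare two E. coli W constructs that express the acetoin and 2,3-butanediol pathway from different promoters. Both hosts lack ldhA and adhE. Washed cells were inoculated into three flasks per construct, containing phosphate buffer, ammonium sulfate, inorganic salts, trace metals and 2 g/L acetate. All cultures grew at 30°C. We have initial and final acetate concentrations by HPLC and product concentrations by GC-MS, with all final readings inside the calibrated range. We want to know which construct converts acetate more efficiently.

Yield will be calculated in the ordinary way, as product formed divided by acetate consumed.

That calculation misleads when a medium contains yeast extract or amino acids, from which cells can make diols while converting little acetate. Such cultures need an acetate-free control, and extract-rich ones usually need a defined medium as well. Here acetate is the only organic substrate, and washing removed spent preculture medium. There is no supplement to account for. Growth and detection were also adequate, so the medium will stay as it is.

1. For each flask, we will sum acetoin and butanediol in g/L, since their proportions can vary.

2. We will divide the increase in that sum by the decrease in acetate to obtain yield in g/g.

3. We will check for analytical errors if any value approaches or exceeds the theoretical maximum of about 0.37 g/g.

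4. We will report every flask, each construct's mean, and the difference between means with a Welch 95% confidence interval. With three flasks per construct, a small difference may remain unresolved.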